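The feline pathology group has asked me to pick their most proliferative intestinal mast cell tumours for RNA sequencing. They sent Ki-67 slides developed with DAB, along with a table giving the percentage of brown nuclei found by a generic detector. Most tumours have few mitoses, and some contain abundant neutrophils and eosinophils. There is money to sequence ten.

Taking the top ten rows might buy us sequences of the most inflamed samples. Faint nonspecific colour in granulocytes can outweigh true labelling in a slow tumour. If the overlays show such cells being counted, I will sort nuclei into intensity classes, placing the strong boundary beyond the granulocytes' staining while preserving distinctly labelled tumour nuclei. Then I will rank by strong nuclei per mm² of tumour, retaining the percentages and flagging heavily inflamed cases. Dark staining does not prove tumour identity, so I will request KIT/Ki-67 double staining of the shortlist.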